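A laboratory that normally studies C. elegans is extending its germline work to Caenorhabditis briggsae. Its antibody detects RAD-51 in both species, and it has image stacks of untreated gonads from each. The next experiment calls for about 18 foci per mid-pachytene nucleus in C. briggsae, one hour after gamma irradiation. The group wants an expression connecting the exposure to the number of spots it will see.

Each count combines an endogenous background, B, with induced foci. Suppose a dose D makes yD breaks, of which a fraction p appear as foci at fixation. Then:

F = B + pyD, so D = (F − B) / (py)

The usual shortcut takes p as 1 and y as 2 to 2.3 per Gy. Yet wild-type C. elegans at this stage and time carry about 12 foci at 10 Gy and 25 at 30 Gy. Thus B is near 5 and py near 0.7, a third of the assumed slope. Counting cannot separate p from y, so it cannot give break numbers.

For 18 foci, D ≈ 19 Gy. These constants come from one laboratory, other labs' results are mixed, and C. briggsae may differ, so measure your own. Expose young adults to 0, 10, 20, 30 and 45 Gy, and count nonapoptotic mid-pachytene nuclei in at least six gonads per dose across two replicates. Interpolate, then confirm independently.

The equation ignores position. In C. elegans, 60 Gy or more removes the normal bias toward chromosome arms, so prefer 30 Gy or less if location matters.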